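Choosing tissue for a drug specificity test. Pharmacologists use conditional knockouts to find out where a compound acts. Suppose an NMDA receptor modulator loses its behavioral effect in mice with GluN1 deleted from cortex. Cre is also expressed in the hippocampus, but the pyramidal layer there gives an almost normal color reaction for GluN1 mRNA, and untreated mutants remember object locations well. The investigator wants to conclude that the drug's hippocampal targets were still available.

That conclusion requires a count of functional cells. Cre can produce a mosaic of deleted and expressing neurons, which a nonlinear color reaction blends into one dark band. Memory may survive on the expressing cells. Something like half the population can thus lack the drug's target with little outward sign, although this magnitude is thinly documented and must be measured for each line.

To make the count, prepare slices from several mutants and floxed controls at the age of dosing. Record spontaneous currents near −77 mV in a magnesium-free bath containing 15 µM glycine and GABA receptor blockers. Add 20 µM NBQX, followed by 50 µM D-AP5. A neuron with synaptic NMDA receptors keeps slow events through the first antagonist and loses them in the second. A neuron without them starts with clear but exclusively fast events and falls silent in the first. Essentially every control neuron should show the former pattern.

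Divide negative neurons by all those tested, and state the animal count and an exact binomial interval, with allowance for clustering. If the fraction is substantial, the hippocampus remains a candidate site of drug action.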